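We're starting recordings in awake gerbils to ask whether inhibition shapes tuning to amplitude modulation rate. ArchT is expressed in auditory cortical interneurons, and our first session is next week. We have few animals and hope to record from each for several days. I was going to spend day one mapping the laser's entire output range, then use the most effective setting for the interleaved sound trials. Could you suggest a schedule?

Drop the full-range map. Excessive interneuron suppression may erase sound responses and leave cortex irreversibly bursty. Day one could then compromise every later trial, lit or unlit, and hide a real tuning effect.

1. Begin by saving spontaneous activity and responses to reference sounds, before any light.
2. In silence, raise brief pulses from a very low power. As soon as population firing clearly increases, stop and adopt that setting for that gerbil.
3. Express the increase as 100 × (on − off)/off. Use 25–100% as a starting guide, to be recalibrated for your preparation. Don't borrow halorhodopsin powers, since equal brightness need not give equal suppression.
4. Interleave your modulation trials, subtracting each condition's own pre-sound baseline.
5. Repeat the reference recordings after calibration and at each session's close, comparing light-off rate, burstiness and response size with the originals.

That last step tests whether the problem occurs in your hands, as the evidence is unquantified and labs disagree about bright light. A persistent shift makes a null uninformative. Even with stable activity, partial suppression can miss a contribution.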